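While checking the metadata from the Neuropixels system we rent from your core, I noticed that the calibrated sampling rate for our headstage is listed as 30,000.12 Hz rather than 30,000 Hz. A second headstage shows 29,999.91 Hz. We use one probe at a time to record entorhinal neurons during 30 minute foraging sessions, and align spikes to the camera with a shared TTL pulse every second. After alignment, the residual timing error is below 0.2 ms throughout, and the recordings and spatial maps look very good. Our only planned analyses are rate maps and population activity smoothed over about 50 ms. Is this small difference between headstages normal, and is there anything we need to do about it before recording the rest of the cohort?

Yes, this is normal, and you can record the rest of the cohort as you are. Each headstage has its own clock, and yours differ from nominal by only +4 and -3 parts per million, well within ordinary crystal tolerance.

Even uncorrected, those offsets would add up to only about 7 ms and 5 ms over 30 minutes. Your shared TTL already removes that drift, along with any from the camera clock. The remaining error of under 0.2 ms is 250 times smaller than your smoothing window, and a rat running at 50 cm/s covers just 0.1 mm in that time, so it won't affect rate maps or population activity.

Your current routine needs no changes, and these habits will keep it reliable:

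- Leave the calibrated rates in the metadata, and use each file's own value when converting samples to seconds. A spike sorter set to 30,000 Hz is fine, provided you align from its sample indices.
- Keep aligning each session to its own TTL pulses, which also lets you swap headstages freely.
- Have your script report the pulse counts and largest residual for each session, as an easy way to catch a missed pulse or dropped frames.

There is no need to recalibrate either headstage or reprocess the sessions you already have.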